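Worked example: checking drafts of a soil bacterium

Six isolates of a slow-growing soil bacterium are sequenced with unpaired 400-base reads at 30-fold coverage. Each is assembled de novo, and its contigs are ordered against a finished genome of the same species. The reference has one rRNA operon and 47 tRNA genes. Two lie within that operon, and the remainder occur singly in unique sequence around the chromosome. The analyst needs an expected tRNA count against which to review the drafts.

Run the same tRNA predictor on the reference and the drafts, and take the reference result, about 47, as the target.

Short unpaired reads do call for a lower target when many tRNAs occupy repeated rRNA operons or repetitive tandem arrays longer than a read. Such loci break contigs and often disappear entirely, which costs E. coli K-12 about half its tRNAs. In this organism, however, the operon occurs only once and the other genes stand alone in unique sequence. A tRNA gene is far shorter than a read, so these loci should assemble normally, and there is nothing to subtract.

Compare the totals and the anticodon lists, expecting agreement to within a gene or two. For each absent gene, align the draft to the reference and search the unplaced contigs. Then map the reads to that position to distinguish a coverage gap or assembly error from a true difference between isolates. A large shortfall here indicates a real problem and should be investigated before the draft is accepted.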